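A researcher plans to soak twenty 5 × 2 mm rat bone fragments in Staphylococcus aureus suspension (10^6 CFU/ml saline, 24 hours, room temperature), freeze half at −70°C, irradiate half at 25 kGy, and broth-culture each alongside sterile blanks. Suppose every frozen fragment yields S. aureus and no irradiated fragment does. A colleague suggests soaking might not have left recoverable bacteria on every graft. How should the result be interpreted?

The result indicates that irradiation eliminated culturable S. aureus while freezing did not. Failed inoculation could undo that reading only if the irradiated fragments had lacked bacteria from the start. Yet all twenty were soaked alike, and all ten frozen fragments grew the organism even after a treatment that could only reduce its numbers. Soaking was evidently reliable. Even if ten fragments had escaped contamination, the chance of randomly assigning exactly those ten to irradiation would be roughly 1 in 185,000. With the blanks clear, the interpretation stands: S. aureus survived freezing at −70°C, whereas 25 kGy left none recoverable from these grafts.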